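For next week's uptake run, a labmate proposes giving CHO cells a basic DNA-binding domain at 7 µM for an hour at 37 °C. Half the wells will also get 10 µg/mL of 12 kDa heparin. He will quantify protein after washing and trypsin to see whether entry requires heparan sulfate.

Under those conditions, his dose actually increases the measured uptake of a cationic protein that needs heparan sulfate. Low doses give up to fivefold more, while 100 µg/mL blocks almost completely. His domain might instead resemble another cationic peptide that low doses inhibit, and the mixing ratio won't reliably tell him which.

He should spread several doses across 0 to 100 µg/mL, going higher if necessary, and keep an inhibiting one as his control. For the verdict on dependence, he should compare heparinase-treated and untreated cells in heparin-free medium.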